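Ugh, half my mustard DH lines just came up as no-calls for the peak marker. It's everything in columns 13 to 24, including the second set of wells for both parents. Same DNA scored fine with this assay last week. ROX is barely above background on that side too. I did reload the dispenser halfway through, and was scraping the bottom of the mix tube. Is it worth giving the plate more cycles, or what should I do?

Don't bother with more cycles, because those wells almost certainly got little or no master mix. ROX is a passive dye in the mix and doesn't depend on amplification, so its absence points to the reload, most likely air drawn in from the nearly empty tube.

Hold the plate up and compare the volumes in columns 12 and 13. Low or dry wells confirm a dispensing failure. If they're equal, the dispenser may have delivered water or diluted mix, so check what was loaded and whether rinse liquid remained in the line.

Keep the calls from columns 1 to 12, provided the controls and clusters look normal. Rerun the other half on a fresh plate with your usual programme, including both parents and at least two no-template controls. Topping up the cycled plate risks contamination and uneven volumes.

Make one fresh batch of mix, enough for all the wells plus 10 to 15%, with the dispenser's dead and priming volumes on top. Flush the dispenser and prime until it delivers evenly, or use a multichannel if it still sputters.

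Once the new plate is sealed and spun, take a quick ROX read before cycling. Any missed wells will show up while you can still fill them.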